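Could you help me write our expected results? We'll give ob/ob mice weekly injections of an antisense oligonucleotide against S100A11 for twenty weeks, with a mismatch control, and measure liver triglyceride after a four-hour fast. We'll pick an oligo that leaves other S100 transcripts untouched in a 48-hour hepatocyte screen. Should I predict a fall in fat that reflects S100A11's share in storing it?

Your screen is short, done in culture and read as RNA, whereas your claim concerns protein in an animal months later. Secondary changes can slip through any of those gaps, and their effects then get folded into the number you report for the target.

A fall is plausible, but its size may reflect S100A10 too. If losing that protein lowers fat, you'd overestimate S100A11's share. If it raises fat, you'd underestimate it or see nothing. Different labs support each direction, and the disagreement is unexplained.

Long-term S100A11 knockdown by shRNA can partly deplete S100A10 protein in Pten-deficient liver, while checks like yours look clean. For antisense in ob/ob mice, treat that as a possibility to test. Collect seven or eight livers per arm at one month, and again at twenty weeks. Measure both paralogs by RT-qPCR and by western blot with antibodies specific to each. If S100A10 protein is lower, add mice given an oligo against S100A10 alone, dosed to match that loss, to learn the direction in your model. For now, write: "We expect treatment to lower triglyceride, though any accompanying S100A10 loss could enlarge or mask the effect."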